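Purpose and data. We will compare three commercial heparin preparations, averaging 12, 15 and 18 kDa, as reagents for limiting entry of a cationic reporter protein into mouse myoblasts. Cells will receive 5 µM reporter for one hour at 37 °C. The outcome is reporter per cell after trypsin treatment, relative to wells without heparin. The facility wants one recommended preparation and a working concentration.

Each reading sums reporter that entered alone and reporter that entered in complexes. Where reporter exceeds the available sites, long heparin can aggregate it and increase the total severalfold, probably by endocytosis. Equal masses of these preparations could therefore reflect different mixtures of blocking and enhancement, and we will not assume steadily falling curves.

We will measure binding capacity per chain, n, by calorimetry. Each dose will be expressed as R = 5 × kDa / (µg/mL), the reporter molecules per chain.

The primary analysis will be a dose series at R = 9n, 3n, n, n/3 and n/9. A pilot will locate any crossover before replication is set. No direction is prespecified at or above n, because evidence is sparse and some laboratories find inhibition there.

Mixtures will be applied unspun, and values above control will be retained. We will attribute them to aggregate endocytosis only if dynamic light scattering shows particles absent from reporter alone, the dose inhibits at 4 °C against a matched cold control, and a 20-residue fragment gives no increase.

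The recommendation will rest on measured inhibition at R ≤ n/3.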